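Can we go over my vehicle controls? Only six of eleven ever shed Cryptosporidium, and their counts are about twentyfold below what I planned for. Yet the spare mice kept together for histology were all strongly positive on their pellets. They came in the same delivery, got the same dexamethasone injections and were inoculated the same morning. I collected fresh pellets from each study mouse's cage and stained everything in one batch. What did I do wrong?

My best bet is housing, assuming your study mice were caged singly. Dexamethasone-treated mice kept alone can shed far less than grouped mice, and many never shed detectably. Redosing from cagemates' feces, social stress or body temperature might explain it, but the reason is unknown.

A marginal inoculum could contribute, so check the oocysts' age, count and infectivity. Compare counts with dosing order too, because oocysts settle and spares dosed last may have received more.

The other candidate is sampling. Pellets from a cage floor can be drier than they look, and a few heavy shedders can make a shared cage seem uniformly positive. Collect directly from each mouse in both sets on the same morning and compare counts per gram. If the gap disappears, it was collection. If it persists, the infections really differ, which ileal histology can confirm.

Next time, use fresh oocysts, mix between gavages, and pilot single housing against groups of four. If grouping fixes it, keep them in fours throughout, randomize several cages to each arm, account for cage in the analysis, and collect pellets during about ten minutes in individual cups. If they must live alone, plan numbers for nonshedders and lower counts. You could also pilot a tenfold higher dose, or keep them together until shedding is confirmed, then separate and randomize by count, though neither is sure to keep counts up. I wouldn't judge efficacy from this run.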